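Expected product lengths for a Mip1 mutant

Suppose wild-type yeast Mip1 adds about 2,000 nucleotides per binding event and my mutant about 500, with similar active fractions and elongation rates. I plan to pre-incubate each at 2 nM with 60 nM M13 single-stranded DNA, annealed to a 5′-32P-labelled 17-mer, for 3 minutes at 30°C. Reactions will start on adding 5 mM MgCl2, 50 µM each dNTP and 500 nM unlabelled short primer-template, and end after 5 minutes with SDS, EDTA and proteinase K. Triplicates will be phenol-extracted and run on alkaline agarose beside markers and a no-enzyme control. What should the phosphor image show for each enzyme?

I'll start with the pre-incubation, since Mip1 has a proofreading exonuclease that could shorten the primer. That activity needs magnesium, which arrives only with the dNTPs, so three minutes of binding should be harmless. The label is also at the 5′ end, away from the nuclease.

Next I wonder whether released enzyme could re-extend a product and inflate its length. The first round makes at most 2 nM extended DNA, against about 58 nM unused labelled primer and 500 nM competitor. Well under 1% of the next binding events should therefore find an extended molecule. Some enzyme will start on fresh labelled primers, but that mostly adds more single-event products. Re-extension would matter only once a large share of the M13 had been used, which the competitor and the thirtyfold template excess make unlikely in five minutes.

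Could the competitor drain the nucleotides, or the reaction end too soon? The first round on M13 uses about 4 µM of the 200 µM total, and filling every short template would take roughly another 10–20 µM. Making 2,000 nucleotides in five minutes needs only about seven per second, comfortably within Mip1's ability. Afterwards, proteinase K and SDS keep protein-bound DNA from being lost in the phenol, and alkali separates product from template.

I therefore expect the gel to show the difference faithfully. Wild type should give a broad smear centred around 2,000 nucleotides, tailing towards the roughly 7,000-nucleotide full length, and the mutant a smear around 500, with little beyond 2,000. The smears will be broad because dissociation is random, and may contain pause bands. Each molecule carries one label, so intensity counts molecules and mean lengths should differ about fourfold without a length correction. Most label will remain as unextended primer at the front, if retained, and the no-enzyme lane should show only that.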